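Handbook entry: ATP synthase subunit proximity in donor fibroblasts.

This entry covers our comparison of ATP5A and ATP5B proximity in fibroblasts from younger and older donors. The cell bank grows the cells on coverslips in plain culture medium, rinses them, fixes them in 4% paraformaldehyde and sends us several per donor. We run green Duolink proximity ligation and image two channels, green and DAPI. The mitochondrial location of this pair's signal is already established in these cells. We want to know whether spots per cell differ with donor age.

Each spot arises when two antibody-bound probes sit close enough to template a DNA circle, which is amplified and detected with fluorescent oligonucleotides. The count therefore depends on detection efficiency as well as on protein proximity. Loading live cells with MitoTracker Red CM-H2XRos can lower that count, and experiments using it need separate dye-free coverslips for counting. The bank's cells go from plain medium into fixative, so this concern does not apply. Count them directly in the usual way.

1. Assign negative controls. Omit the primary antibodies on a spare coverslip from each donor, and include cells lacking one target if available. These show how much signal appears without the protein pair.

2. Permeabilize with 0.1% Triton X-100 and block. The antibodies need to reach the inner membrane with little nonspecific binding.

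3. Incubate with primaries overnight, then carry out PLUS and MINUS probe binding, ligation and amplification. Include both age groups in every run, because efficiency varies between runs.

4. Mount with DAPI and acquire z-stacks through whole cells at fixed settings. A single plane misses spots above and below it.

5. Make maximum projections and apply one threshold chosen using the negative controls. Adjusting it for each donor could create or hide a difference.

6. Divide total spots by the number of nuclei for each donor. Compare the age groups using these donor values, since cells from one person are not independent replicates.

7. Measure mitochondrial area per cell by immunofluorescence on spare coverslips, because cells with more mitochondria may give more spots for that reason alone. If area differs, also report mean spots per cell divided by mean mitochondrial area per cell.

Report the counts as measured. They need neither a dye correction nor a comparison of stained and unstained cells.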